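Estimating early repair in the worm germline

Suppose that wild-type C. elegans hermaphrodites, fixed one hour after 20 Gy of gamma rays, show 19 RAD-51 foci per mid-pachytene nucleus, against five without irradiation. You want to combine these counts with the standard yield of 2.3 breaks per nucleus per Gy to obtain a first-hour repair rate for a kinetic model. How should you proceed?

Do not derive a repair rate from those numbers. Comparing 14 added foci with 46 predicted breaks suggests 70% repair, but only if all 46 formed and every remaining break shows as a focus.

Your count is ordinary. One hour after 10 to 30 Gy, these nuclei gain about 0.7 foci per Gy, roughly a third of the prediction. Fast repair is one possible reason. So are lower break formation, repair without RAD-51 and undetected foci, and the count cannot distinguish among them.

Give the model a measured starting point instead. Because yields vary from lab to lab, expose worms to 0, 10 and 30 Gy, fix at one hour, stain them together and score mid-pachytene in about six gonads per dose. Use that curve to choose a dose giving the initial count you need, staying at or below 30 Gy if the model assumes the normal concentration of foci on chromosome arms. Measure any later time points directly.

Fit the model to observed foci over time, and drop the claim of 70% repair.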